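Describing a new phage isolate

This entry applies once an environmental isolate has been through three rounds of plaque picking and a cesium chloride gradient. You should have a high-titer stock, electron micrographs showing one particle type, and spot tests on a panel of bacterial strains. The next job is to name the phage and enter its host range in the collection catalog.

Credit the host range to the stock for now. Distinct phages can look alike, band together and recur in single plaques, so your table could combine their hosts. Evidence for this is thin, and its frequency is unknown.

1. Sequence DNA from nuclease-treated particles of the assayed stock. The nuclease removes unpackaged DNA.
2. Assemble all clean reads de novo and inspect every viral contig. This matters most, because keeping only the best contig hides other phages.
3. Count complete genomes with their own terminase, portal and capsid genes. Check coverage and unmapped reads for minor members. If one deeply covered genome explains essentially all viral reads, skip to step 6.
4. Otherwise, test several fresh single-plaque lysates by genome-specific PCR to see whether the members separate. Propagate and resequence single-marker lysates. If the markers stay together, report co-occurring phages.
5. Look for lysogeny genes and run the PCR on uninfected host, which could carry a prophage.
6. Confirm each cleared strain by dilution plating. For mixtures, add genome-specific quantitative PCR, since plaque counts cannot show which member multiplied.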